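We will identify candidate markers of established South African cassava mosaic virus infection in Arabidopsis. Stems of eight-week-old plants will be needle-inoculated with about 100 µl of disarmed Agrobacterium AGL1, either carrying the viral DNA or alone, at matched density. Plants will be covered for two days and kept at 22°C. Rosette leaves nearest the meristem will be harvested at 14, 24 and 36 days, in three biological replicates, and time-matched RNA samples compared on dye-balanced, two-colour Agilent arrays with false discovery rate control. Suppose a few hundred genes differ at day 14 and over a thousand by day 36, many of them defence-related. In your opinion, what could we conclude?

You could conclude that established infection is accompanied by substantial changes in gene expression in the young rosette leaves, that more genes are detectably affected by day 36 than at day 14, and that defence genes are a prominent part of the response. The lists would be a sound source of candidate markers.

With so many defence genes, it is natural to ask whether the plants are responding to Agrobacterium building up over the five weeks. For that to explain the result, the bacteria would have to reach the sampled leaves in quantity and be much more abundant or active in the virus group. The strain is disarmed and delivered locally into the stem, and although it can persist and spread somewhat, it is a poor coloniser of distant leaves. More importantly, the controls receive the same strain at the same density through the same kind of wound, and are harvested on the same days. Any response to lingering bacteria is therefore present on both sides of each comparison and largely cancels. The virus, which replicates and moves systemically into young tissue, is the evident difference between the groups.

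Time matching likewise accounts for normal ageing, dye balancing deals with labelling bias, and three biological replicates with false discovery rate control are adequate for a discovery screen. The growing list fits an infection that is progressing, and will include both direct responses to the virus and downstream effects of disease. Either kind can serve as a marker.

I would give priority to genes that change strongly and in the same direction at all three harvests, and keep those appearing only at days 24 and 36 as candidates for later infection. The best can then go forward to RT-qPCR in an independent set of plants.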